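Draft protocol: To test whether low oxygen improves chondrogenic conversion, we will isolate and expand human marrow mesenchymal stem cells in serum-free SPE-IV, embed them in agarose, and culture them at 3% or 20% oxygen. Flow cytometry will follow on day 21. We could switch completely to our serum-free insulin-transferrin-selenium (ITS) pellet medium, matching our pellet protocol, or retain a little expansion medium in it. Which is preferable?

Comments: A complete switch withdraws two possible sources of support together, namely the soluble factors the cells grew in and their physical attachments. Cells can often spare one kind of support while they have another. Pellets restore contact immediately, whereas agarose leaves the cells separated, which may explain why the same switch is tolerated differently. If many die, your comparison will describe the survivors, and selective survival at one oxygen level could pass for improved conversion.

Take the second option. ITS pellet medium alone can fail to keep these cells alive in agarose, even though it sustains chondrocytes there. A 5% addition of SPE-IV protects them and is compatible with differentiation, though the dose has not been optimised. The active ingredient is unknown, so don't assume that albumin-containing ITS+ will substitute.

1. Cast first-passage cells at 9 million/mL in 100 µL disks of 2% low-melting agarose.
2. Include 5% SPE-IV at both oxygen levels for all 21 days, feeding daily for three days and every two to four days thereafter.
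3. Around day 10, compare live/dead staining with unsupplemented disks at each oxygen level, leaving the gels undigested.
4. On day 21, release the cells with agarase and measure procollagen IIB, excluding dead cells.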